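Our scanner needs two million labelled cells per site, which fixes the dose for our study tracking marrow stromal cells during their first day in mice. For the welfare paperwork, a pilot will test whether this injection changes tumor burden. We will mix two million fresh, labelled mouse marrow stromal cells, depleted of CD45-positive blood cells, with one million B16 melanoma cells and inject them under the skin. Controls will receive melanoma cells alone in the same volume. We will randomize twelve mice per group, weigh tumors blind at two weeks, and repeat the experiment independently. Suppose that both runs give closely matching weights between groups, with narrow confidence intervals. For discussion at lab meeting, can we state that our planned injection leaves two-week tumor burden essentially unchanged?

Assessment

What exactly would the statement cover? It concerns one preparation, at the dose the scanner requires, and one outcome at two weeks. Two million stromal cells is a lot beside one million melanoma cells, but since that is the intended injection, it is the right dose to test.

Could blood cells left after CD45 depletion matter? If five percent remained, each mouse would receive a hundred thousand, possibly including macrophages that influence tumor growth. That would complicate any claim about what stromal cells themselves do. Here, though, the same leftovers will be in the tracking injection, along with the label. Even if their effects cancelled a stromal effect, the net result would still be what the welfare paperwork needs.

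Might the added cells contribute enough weight to conceal a smaller tumor? At a few picoliters each, two million cells weigh roughly five to ten milligrams, even if all persist. B16 tumors from this inoculum usually weigh hundreds of milligrams or more by two weeks, so that contribution is minor. And what if the stromal cells die early? Any lasting boost they gave the melanoma would still show in the final weights, while an effect that had vanished would not contradict a statement about two weeks.

Could the match simply reflect noisy measurements? B16 growth varies, and a nonsignificant difference with twelve mice per group would prove little by itself. But the supposed intervals are narrow, which directly limits how large a difference could be hiding. Randomization and blind weighing guard against bias, and an independent repeat makes a lucky batch unlikely. A fast-growing inoculum might obscure help that a few struggling melanoma cells would receive, but the claim does not extend to smaller inocula.

Yes, given those results, I would confidently tell the lab meeting that the planned injection leaves two-week tumor burden essentially unchanged in this model. The pilot tests that very statement, and it can go ahead as designed.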